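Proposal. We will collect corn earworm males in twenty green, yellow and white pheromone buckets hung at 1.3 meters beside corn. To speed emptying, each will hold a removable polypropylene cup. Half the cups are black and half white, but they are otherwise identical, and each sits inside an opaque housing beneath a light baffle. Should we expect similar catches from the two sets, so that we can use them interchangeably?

Review. Mixing dark and pale equipment made me pause, because insects tracking an odor can also be guided by what they see. Corn earworm males seem to use brightness against foliage, which is probably why white cheesecloth improves the catch of gray wire cones.

For that to matter, the difference must be visible to an approaching moth. Your cups are enclosed and shielded from light, so a male meets one only after entering. From the air, all twenty traps present the same multicolored exterior, and neither set has a contrast advantage.

Expect similar catches, apart from ordinary variation between positions and nights. Use the cups interchangeably as proposed.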